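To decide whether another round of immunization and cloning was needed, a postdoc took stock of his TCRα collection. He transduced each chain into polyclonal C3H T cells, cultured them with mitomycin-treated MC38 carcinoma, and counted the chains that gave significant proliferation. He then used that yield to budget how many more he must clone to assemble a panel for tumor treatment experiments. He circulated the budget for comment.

T cells can destroy a tumor against which they show no measurable proliferation. His yield may therefore count only about half of the killers he already owns, and the budget could pay for cloning he does not need.

Before ordering mice, he should run the whole collection against two stimulators at once: MC38 and mitomycin-treated splenocytes from C57BL/6, its strain of origin. A C3H tumor and C3H splenocytes provide the matching backgrounds. A chain qualifies if, in either assay, its allogeneic response is significantly higher than its own backgrounds and the corresponding responses of untransduced and vector-only cells. Insisting on both would depress the yield again.

Qualifying lines should then spend 24 hours with untreated fluorescent MC38 at 2:1, with target death read by propidium iodide. The number to budget from is the fraction of the collection that kills significantly above control T cells while leaving the C3H tumor unharmed.

He should not simply double his count, because that factor is weakly supported. Assaying killing, including in some nonqualifying lines, will show his own shortfall.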